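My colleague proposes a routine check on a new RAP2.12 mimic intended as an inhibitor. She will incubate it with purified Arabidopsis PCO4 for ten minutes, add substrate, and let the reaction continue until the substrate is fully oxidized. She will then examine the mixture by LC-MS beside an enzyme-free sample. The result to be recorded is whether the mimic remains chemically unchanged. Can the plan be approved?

Approve it as written. Preincubation complicates the reading of initial rates, since PCO4 held with a mimic can run several times faster than enzyme held alone and make an intended inhibitor appear to activate. Here she is asking only whether the mimic survives a completed reaction. Whether it activates the enzyme or preserves its activity, its mass and peak area answer that question, and the oxidized substrate confirms that the enzyme worked. She should go ahead, compare the mimic peak with the enzyme-free sample, and look for modified forms.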